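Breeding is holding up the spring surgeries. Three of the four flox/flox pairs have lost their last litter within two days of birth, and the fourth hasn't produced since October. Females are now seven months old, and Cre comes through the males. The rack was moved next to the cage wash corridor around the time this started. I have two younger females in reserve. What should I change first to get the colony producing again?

Move the breeders somewhere quiet today. Noise and vibration from cage wash are the likeliest cause of the losses, with maternal age adding to it.

Set up both young females there now with a proven Cre male, and replace the pair that stopped producing. Provide nesting material, a shelter and breeder chow, and avoid cage changes from just before birth until about day five. Give the other three pairs one more litter.

Look for milk spots through the cage wall. If pups still die, foster to a recently delivered CD-1 mother, involve the vet, and genotype the dead pups to check for selective loss of Cre carriers.

Allow about four months from pairing to 12-week-old mice, so plan staggered surgeries and keep the first Cre-negative daughters as replacement breeders.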